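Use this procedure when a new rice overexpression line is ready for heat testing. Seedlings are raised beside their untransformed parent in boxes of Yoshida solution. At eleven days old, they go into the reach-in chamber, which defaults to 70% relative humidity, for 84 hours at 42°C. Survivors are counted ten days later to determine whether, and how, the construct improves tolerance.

1. Heat both lines at 70% and near saturation, because one humidity confounds water retention with other defenses.
2. Refill boxes daily to keep roots covered, remembering that transpiration can still dry shoots fatally. Expect humid air to save plants despite cooling them less.
3. Subtract parental survival from the line's survival at each humidity. Narrowing near saturation implicates water loss, while a residual advantage suggests further protection.
4. Adjust the duration if nearly everything lives or dies, since that masks differences.
5. Check leaf water content and temperature, because supporting evidence covers only one cultivar background.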